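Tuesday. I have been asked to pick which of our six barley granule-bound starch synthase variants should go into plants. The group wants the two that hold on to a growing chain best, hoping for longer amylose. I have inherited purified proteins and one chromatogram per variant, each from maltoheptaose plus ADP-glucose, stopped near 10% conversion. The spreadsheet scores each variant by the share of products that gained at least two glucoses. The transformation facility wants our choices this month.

What does that score measure? Maltoheptaose has seven units (DP7), and the barley enzyme speeds up about threefold at DP8, where it also starts looking processive. With no retention whatsoever, the score is roughly rx/2, where x is conversion and r is the product-to-acceptor rate ratio. A variant could win simply by being poor on DP7. I cannot rank them yet.

I need each variant's subsaturating rates, k(n), across lengths, since its jump may have moved. Then I will run DP9, or longer if necessary, beside maltotriose, using 5 mM acceptor and 7.5 mM ADP-glucose. I will sample from a few percent conversion and stop before donor depletion.

Each variant gets its own distributive prediction of molar concentrations, dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), compared with both reactions at matched glucose incorporation. I will rank by the long acceptor's multiple-addition share extrapolated to zero conversion, where repeat encounters drop out.

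My recommendation must say that this is indirect evidence of retention, and that behavior with amylopectin may differ.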